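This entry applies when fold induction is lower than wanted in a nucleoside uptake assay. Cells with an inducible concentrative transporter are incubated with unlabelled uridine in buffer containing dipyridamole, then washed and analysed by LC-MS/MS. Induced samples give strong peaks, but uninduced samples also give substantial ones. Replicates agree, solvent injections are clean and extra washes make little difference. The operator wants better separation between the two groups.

Suspect the dipyridamole before adding more. Blocking both ENT1 and ENT2 can boost control uridine proportionally more than induced uridine, roughly halving the ratio. Retention of endogenous uridine is a possible but unconfirmed cause, and a blank that rises with inhibitor supports it.

Rerun both groups with 50 nM nitrobenzylthioinosine, with 5 µM dipyridamole and without inhibitor, including uridine-free blanks for each. Select the greatest induced/uninduced ratio, calculated without blank subtraction. Expect nitrobenzylthioinosine to keep controls low, but verify this in your cells. Decide separately for other substrates, as dipyridamole can improve gemcitabine ratios.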